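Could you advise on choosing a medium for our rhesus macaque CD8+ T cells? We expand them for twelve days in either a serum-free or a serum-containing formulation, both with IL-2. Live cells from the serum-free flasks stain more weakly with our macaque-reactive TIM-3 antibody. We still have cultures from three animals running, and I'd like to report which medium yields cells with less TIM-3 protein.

Measure total alongside surface TIM-3 before choosing. Human effectors can store it internally, so dimmer cells may actually contain more. Whether macaque cells do this needs checking.

Divide each culture between two tubes. Surface-stain both to saturation, wash, fix, permeabilize and block, then restain just one with the same conjugate, titrated against negative cells. Subtract matched backgrounds and calculate serum-free/serum-containing ratios per animal, separately for the once-stained (surface) and twice-stained (total) tubes. Claim less protein only if the total falls, and confirm that with a whole-cell immunoblot.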